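Rising colony counts from irradiated, inoculated soil seem to prove that the added bacterium is growing. They may instead come from native cells that withstood the radiation and multiplied after rewetting. Even a few survivors can eventually dominate the plates.

A mild defect soon after deleting the mouse kidney transporter LAT4 is similarly deceptive. The transporter looks dispensable, but protein made before the deletion lasts for weeks in the tubule cells. The words "sterile" and "knockout" each promise more than the treatment has delivered.

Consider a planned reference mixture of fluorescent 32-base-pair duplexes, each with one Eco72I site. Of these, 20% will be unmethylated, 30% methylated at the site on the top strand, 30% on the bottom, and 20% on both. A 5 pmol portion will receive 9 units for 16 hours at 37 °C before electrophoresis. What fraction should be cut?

The quick answer, 20%, assigns zero reactivity to everything that carries a modification. Where suppression is incomplete, however, a large supposedly inactive population can supply much of the signal. Here the hemimethylated majority stands where the treated soil and kidney stood, and its cleavage would be misread as extra unmethylated DNA. Unlike those cases, this one has no established mechanism, and its size must be measured.

At this dose and time, Eco72I cuts about half of hemimethylated DNA in either orientation, all unmethylated DNA, and almost no fully methylated DNA. A modest calculated enzyme excess does not ensure protection. The expected fraction is therefore 0.20 + 0.5 × 0.60, or about 50%. Because one half is a rough figure, digest each of the four duplexes separately under matching conditions, resolve them on 20% polyacrylamide with 8 M urea, and put the measured fractions into the sum.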